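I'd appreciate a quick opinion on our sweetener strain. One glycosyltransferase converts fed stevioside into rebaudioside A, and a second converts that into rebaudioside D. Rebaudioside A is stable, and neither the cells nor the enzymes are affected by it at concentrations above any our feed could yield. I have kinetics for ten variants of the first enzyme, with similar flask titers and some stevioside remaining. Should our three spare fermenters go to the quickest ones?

Yes, take the quickest. I would set aside a fermenter for a slow variant if the first enzyme made something reactive, because outrunning the second enzyme could then injure the culture and leave substrate unused. Your cells and enzymes tolerate more rebaudioside A than they will ever meet, so that concern does not apply.

Order the normally growing variants by kcat × S/(Km + S), with S covering realistic stevioside levels, and run the top three against wild type. Track all three glycosides and biomass, then repeat the best run before committing.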